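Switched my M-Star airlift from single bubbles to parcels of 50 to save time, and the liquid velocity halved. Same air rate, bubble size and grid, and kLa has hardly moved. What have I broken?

Most likely the third-law coupling exponent is at M-Star's usual default of 0.5, so 50 bubbles push like √50, or about seven. That force drives the whole loop, whereas kLa mainly follows bubble area, which parcels largely preserve.

1. Check the exponent and set it to 1. Confirm that two-way coupling is still on and the reported gas inflow is unchanged.
2. Check that the upward force on the liquid is about 10 N per litre of gas held. A remaining shortfall suggests a local gas fraction cap, which is worth raising with M-Star support.
3. If results still differ, or the concentrated force destabilises the run, as it can in large vessels, try 5 and 10 per parcel. Keep the largest that gives velocity and kLa within 5% of the original. An exponent of 0.9 may also restore stability but loses some force.

If even five fails, return to single bubbles and save time by restarting from developed flow.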